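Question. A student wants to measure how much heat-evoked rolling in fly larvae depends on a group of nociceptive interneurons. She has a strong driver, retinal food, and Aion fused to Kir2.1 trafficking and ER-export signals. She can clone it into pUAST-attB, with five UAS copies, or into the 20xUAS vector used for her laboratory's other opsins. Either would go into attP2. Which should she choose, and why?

Model answer. Position effects are the usual concern when choosing between transgenes, but the shared landing site removes them from this decision.

What matters is that one option piles high production on top of efficient delivery. Once there is enough of a tool to do its job, extra molecules add little benefit, while any cost of merely housing them keeps growing. The untreated condition can then cease to represent a normal animal.

For trafficking-enhanced Aion in these neurons, twenty copies can impair behavior before the light comes on. Dark leak or protein overload may be responsible. The student could still obtain significant inhibition, but she would measure it from a lowered starting point and credit the neurons with too little.

She should choose five copies, which suffice for silencing here. This is an empirical fact about Aion, and KCR1 bearing the same signals should be started in its validated 20xUAS lines.

She must still compare unlit, retinal-fed experimental larvae with driver-only and effector-only controls. A discrepancy should prompt her to exclude stray light and retest after 595 nm closing light, and then to lower expression if necessary. Next she should measure rolling after about 5 seconds of 460 nm light at 8 mW/cm², and again after closure. More copies are justified only if inhibition stays weak despite sufficient retinal and light.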